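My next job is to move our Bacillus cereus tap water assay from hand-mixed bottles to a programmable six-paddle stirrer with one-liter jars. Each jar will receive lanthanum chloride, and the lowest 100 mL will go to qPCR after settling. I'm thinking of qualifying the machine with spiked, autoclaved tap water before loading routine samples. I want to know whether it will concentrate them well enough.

First I must fill the jars with non-autoclaved water. Whatever does the stirring, good capture after autoclaving can hide zero enrichment in real samples. I'll spike four liters with 10⁶ CFU each, give two 20 mM sodium bicarbonate, then add 0.2 mM LaCl₃ throughout. After mixing for 20 minutes and settling for an hour, I'll calculate the floc's share from qPCR concentration times volume in both phases. Bicarbonate raises B. cereus capture, though our supply is untested. I'll skip it if lanthanum alone exceeds 60%, adopt it if it clearly lifts roughly 10%, and change methods if both are inadequate.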